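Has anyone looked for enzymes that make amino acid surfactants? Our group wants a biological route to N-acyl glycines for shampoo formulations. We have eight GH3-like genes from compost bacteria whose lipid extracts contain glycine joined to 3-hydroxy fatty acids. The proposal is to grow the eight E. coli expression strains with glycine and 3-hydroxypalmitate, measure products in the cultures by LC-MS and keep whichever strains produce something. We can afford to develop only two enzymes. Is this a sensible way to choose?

That design could lose good catalysts. An enzyme of this family may be active yet produce nothing measurable in growing E. coli, which turns supplied fatty acids into acyl-CoA. Also, the hydroxy acid seen in the natural product may give much less signal than its unhydroxylated counterpart. Make your first selection in cell-free extracts, offering every enzyme palmitate and 3-hydroxypalmitate in parallel.

Per tube, evaporate 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, then sonicate for 20 minutes in Tris. Add 100 µL extract (about 1.5 mg/mL) and adjust to 200 µL containing 50 mM Tris, pH 8, 10 mM MgCl₂, 5–10 mM ATP and, provisionally, 1 mM glycine. React for 30–60 minutes at 30°C and analyse pooled Bligh–Dyer organic phases.

Subtract 18.011 from the summed substrate masses to get the neutral product. N-palmitoyl glycine gives [M−H]⁻ 312.254. Run empty-vector extract and omit ATP, magnesium and fatty acid in turn. The conditions are borrowed from one ornithine enzyme, so check recovery with an acyl glycine standard and vary chain length before choosing.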